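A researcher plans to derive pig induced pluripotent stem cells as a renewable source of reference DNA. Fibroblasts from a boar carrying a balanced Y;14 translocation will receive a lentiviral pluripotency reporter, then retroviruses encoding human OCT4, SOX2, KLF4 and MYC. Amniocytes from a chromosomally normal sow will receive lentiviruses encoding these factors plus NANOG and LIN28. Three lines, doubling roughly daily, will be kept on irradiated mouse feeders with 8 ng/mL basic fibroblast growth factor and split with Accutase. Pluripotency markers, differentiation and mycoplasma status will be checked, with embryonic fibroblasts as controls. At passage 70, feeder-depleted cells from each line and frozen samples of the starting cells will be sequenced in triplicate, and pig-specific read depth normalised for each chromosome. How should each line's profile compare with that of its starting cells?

Normalised read depth measures average chromosome copy number across a cell population. A balanced translocation moves DNA without changing its amount, so the boar's starting cells should look like a normal male, with X and Y at half the autosomal depth, and the sow's amniocytes should be diploid throughout.

The lines will match these profiles only if their karyotypes survive culture. Seventy passages at roughly three or four days each represent some 200 to 300 doublings. Over that span, a variant with just a 5% advantage per doubling gains roughly ten-thousandfold or more, enough for a rare cell to take over. Pluripotent cells are prone to such selection, and single-cell splitting with Accutase favours variants that survive dissociation. Pig lines made with integrating vectors also tend to keep expressing their transgenes, including MYC, which adds replication stress. Marker, differentiation and mycoplasma checks can all be passed by aneuploid cells.

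The profiles therefore should not be expected to match. At least one line, and quite possibly all three, will probably show whole or partial chromosome gains or losses, although which ones cannot be predicted. A trisomy would give about 1.5 times the starting depth if present in every cell, or 1.15 times if present in 30%. Sequencing triplicates will simply reproduce that shift. For reference DNA, the researcher should bank karyotyped early-passage cells and verify each batch against the starting material.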